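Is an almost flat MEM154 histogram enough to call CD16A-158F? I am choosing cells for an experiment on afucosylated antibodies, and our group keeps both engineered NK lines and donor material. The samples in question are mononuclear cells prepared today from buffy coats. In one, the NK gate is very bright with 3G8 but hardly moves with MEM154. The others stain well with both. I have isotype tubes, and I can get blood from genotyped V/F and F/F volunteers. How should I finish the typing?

Yes, for these samples the standard reading applies.

The time to distrust a flat MEM154 histogram is when typing something like an NK-92 transfectant. Such lines can stain roughly ten to a hundred times less brightly for CD16 than primary NK cells. That is the probable, though untested, reason that a V line can show a clear 3G8 peak and little MEM154 signal. Its variant has to come from sequence, however well the reagent performs on donors.

You are staining primary NK cells from buffy coats, and they are very bright with 3G8. There is plenty of receptor for MEM154 to find, so finish as usual.

1. Stain the samples and your genotyped volunteers in one session, with the same preparation, antibody concentrations and instrument settings. Put 3G8 and MEM154 in separate tubes so that they cannot compete.
2. Gate live, single, CD3-negative, CD56-dim lymphocytes. This excludes other cells that carry CD16.
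3. For each clone, divide the geometric mean fluorescence by that of its isotype control.
4. Confirm that the 3G8 ratios are broadly like those of the volunteers. This clone recognizes both variants, although it binds V somewhat better, so exact agreement is unnecessary.
5. Check that MEM154 clearly separates the V/F volunteer from the F/F volunteer. Use their values as your references, since another laboratory's numbers are not cutoffs.
6. Call a sample F/F by phenotype if it is 3G8-bright and its MEM154 ratio resembles the F/F reference. Call strongly MEM154-positive samples V carriers. Genotype anything intermediate, or any carrier for which you need to distinguish V/V from V/F.

If the controls behave, your flat sample is the F/F material you wanted. You do not need matched transfectants or cDNA sequencing to choose it.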